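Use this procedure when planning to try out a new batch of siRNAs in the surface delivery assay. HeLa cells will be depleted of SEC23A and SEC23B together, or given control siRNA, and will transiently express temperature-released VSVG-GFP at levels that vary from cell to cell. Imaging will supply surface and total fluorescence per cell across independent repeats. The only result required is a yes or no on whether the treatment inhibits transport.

The usual approach averages all cells, which understates the bright-cell defect when SEC23A alone is depleted. Here both paralogs are depleted, which holds VSVG in the ER strongly enough to show without binning by expression.

1. Keep healthy cargo-positive cells with unsaturated signals, including surface-negative ones, because blocked cells look like that.
2. Divide surface by total fluorescence after background correction, to account for cargo amount.
3. Average each condition per repeat and compare with control, since you need only a yes or no.

Use the pooled result to make the call.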